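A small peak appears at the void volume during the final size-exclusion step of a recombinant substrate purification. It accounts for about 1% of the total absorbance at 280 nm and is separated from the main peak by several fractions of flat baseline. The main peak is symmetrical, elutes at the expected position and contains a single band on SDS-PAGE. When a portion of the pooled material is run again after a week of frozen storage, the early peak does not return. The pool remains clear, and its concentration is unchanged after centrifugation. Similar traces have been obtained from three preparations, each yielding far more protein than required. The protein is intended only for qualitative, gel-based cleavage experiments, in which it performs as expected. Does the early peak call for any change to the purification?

No, keep the purification as it is. A void peak of about 1% is routine and usually represents a trace of aggregate or nucleic acid, with light scattering often exaggerating its size. The column removes it cleanly, it does not reform during frozen storage, and the protein works in your assay. Continue leaving the early fractions out of the pool, freeze single-use aliquots and carry on with the cleavage experiments.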